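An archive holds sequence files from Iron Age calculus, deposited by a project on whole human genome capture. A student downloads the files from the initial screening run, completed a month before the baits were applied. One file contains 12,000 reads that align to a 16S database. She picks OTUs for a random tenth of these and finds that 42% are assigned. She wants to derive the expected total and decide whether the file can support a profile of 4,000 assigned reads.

Halving the forecast because the project involved capture would wrongly exclude this file. The reason follows from how the counts arise.

A read enters the profile by passing two tests. It must first align to the 16S database, and N reads do so. It must then match a reference closely enough to receive an OTU, which happens with probability p in shotgun data. The expected total is therefore N × p.

Whole human genome capture can lower the second probability while leaving the first intact. Carrying a shotgun rate over to captured data thus requires N × p × r, where r is the ratio of captured to shotgun assignment rates, provisionally about 0.5 for calculus.

These reads were produced before any enrichment, and p was measured on a random sample of the same file. No conversion is needed, so the estimate is 12,000 × 0.42 = 5,040. That exceeds 4,000 by far more than the sampling error. She should process the whole file, confirm the count, and rarefy as planned.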